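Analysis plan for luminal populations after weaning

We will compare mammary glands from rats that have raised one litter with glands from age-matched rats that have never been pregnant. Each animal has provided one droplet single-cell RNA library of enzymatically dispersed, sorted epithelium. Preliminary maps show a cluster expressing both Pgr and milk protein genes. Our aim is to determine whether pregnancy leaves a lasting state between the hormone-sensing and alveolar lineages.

Undigested neighbors can raise estimated doublet rates to around 30% despite sorting, so loading-based expectations cannot validate this cluster. Within each animal, we will correlate its mean normalized profile with each parent's and with their equal-weight average. After protecting proliferating clusters, we will exclude it as putative doublets only if that average fits best, reaching 0.99, UMI and gene counts exceed both parents', unique markers are absent, and DoubletFinder calls concentrate there at a 20% expected rate. Naming a new state will require co-expression within individual cells in tissue sections.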